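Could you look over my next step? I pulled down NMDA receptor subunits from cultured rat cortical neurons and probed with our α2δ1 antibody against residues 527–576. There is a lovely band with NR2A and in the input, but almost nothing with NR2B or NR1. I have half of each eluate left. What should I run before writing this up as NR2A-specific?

Divide the remaining reduced eluates between blots for the α2 N terminus and δ1, including input and control IgG on both. Your internal antibody may see the NR2A-bound pool while missing α2δ1 bound to other subunits, however strong the input looks. Different glycosylation is a possible but unproven reason. The weak NR1 lane is a warning, since assembled NR2A receptors contain NR1. Count any subunit as associated if both new signals reproducibly exceed IgG. Call it negative only if all three antibodies find nothing despite good bait recovery.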